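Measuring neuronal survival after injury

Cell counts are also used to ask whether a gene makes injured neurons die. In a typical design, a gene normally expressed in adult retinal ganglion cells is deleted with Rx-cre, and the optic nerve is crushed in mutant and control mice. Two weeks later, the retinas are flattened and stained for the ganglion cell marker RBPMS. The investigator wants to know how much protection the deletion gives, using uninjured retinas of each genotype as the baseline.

An average over the whole retina can underestimate protection. Rx-cre recombination may be complete in the nasal region and mosaic in the rest, where neurons that keep the gene remain vulnerable. When protection is cell-autonomous, the measured benefit is approximately the true benefit multiplied by the proportion of cells recombined. Dorsoventral sections are a poor substitute, since they omit the nasal region.

The investigator should mark each eye before removal, record its side, and preserve that orientation in the mount. Deletion is mapped by staining uninjured mutant retinas for the target protein, because selective death would distort a map made after injury. This step is essential, as the nasal bias has been described qualitatively in just one colony and cannot be assumed for other drivers.

Survival is then calculated for each quadrant as injured density divided by uninjured density, at matching eccentricity. The fully deleted region supplies the principal comparison between genotypes, and the others are reported alongside it. Co-staining identifies survivors that still make the protein, provided injured control cells retain detectable expression.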